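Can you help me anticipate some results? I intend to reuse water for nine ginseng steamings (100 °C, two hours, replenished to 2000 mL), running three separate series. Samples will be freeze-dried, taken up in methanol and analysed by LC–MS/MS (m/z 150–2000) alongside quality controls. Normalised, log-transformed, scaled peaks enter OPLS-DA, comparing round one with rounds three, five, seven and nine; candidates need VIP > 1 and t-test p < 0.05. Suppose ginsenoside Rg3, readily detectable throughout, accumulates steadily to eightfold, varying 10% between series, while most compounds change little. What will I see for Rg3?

This workflow was developed for biological profiles in which most features stay stable, allowing normalisation, and compounds are measured consistently. The steaming water fits those assumptions: volume is restored, most compounds change little, and Rg3 is methanol-soluble, detectable throughout and within the scan range at about 785 Da. Normalisation would erase its rise only if Rg3 dominated the total signal, which is unlikely in so complex a mixture.

With six samples per comparison, OPLS-DA can overfit and nominate chance markers. That matters for borderline peaks, but the Rg3 change stands independently of the model. An eightfold rise is 2.08 natural-log units, against a standard error of roughly 0.08, giving t near 25. Even round three, at roughly 1.7- to 2.8-fold depending on the shape of accumulation, gives t of about 6 to 12, well above the required 2.78.

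Rg3 should therefore qualify as an increasing marker, with VIP above 1 and p below 0.05, most likely in all four comparisons. Its fold change will grow to about eight by round nine, although its VIP may level off because that score measures importance relative to other peaks.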